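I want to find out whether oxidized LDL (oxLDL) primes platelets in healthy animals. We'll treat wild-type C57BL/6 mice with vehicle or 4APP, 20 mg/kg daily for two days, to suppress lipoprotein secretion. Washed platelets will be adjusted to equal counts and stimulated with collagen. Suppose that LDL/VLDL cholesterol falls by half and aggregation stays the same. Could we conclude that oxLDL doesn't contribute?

Many reviewers would ask whether the drug changes platelet numbers, but your matched counts take care of that. The weaker link is that you would infer the loss of a product from the loss of its starting material. If a greater proportion of what remains is in the converted form, the product can persist, and a negative result says nothing about its importance.

Your mice will go on oxidizing whatever LDL they have left. With this short course, oxidation per unit of LDL can almost double, putting total oxLDL at about 0.5 × 2, or the vehicle level. The mechanism is unknown and the evidence narrow, but you could easily be dismissing oxLDL after comparing two equally exposed groups.

So no, a cholesterol drop wouldn't support that conclusion. You need to show less oxLDL per mL of plasma. Reserve a separate aliquot, protected at once with EDTA and antioxidants, and compare equal volumes by immunoassay with E06, which recognizes oxidized phospholipids. If the signal holds steady, target oxidation too. Mice lacking the oxidase Nox2 have reduced but detectable oxLDL, making them a reasonable next step. Compare 4APP with vehicle within each genotype, as the deletion has effects of its own, and interpret aggregation only where oxLDL has demonstrably fallen.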